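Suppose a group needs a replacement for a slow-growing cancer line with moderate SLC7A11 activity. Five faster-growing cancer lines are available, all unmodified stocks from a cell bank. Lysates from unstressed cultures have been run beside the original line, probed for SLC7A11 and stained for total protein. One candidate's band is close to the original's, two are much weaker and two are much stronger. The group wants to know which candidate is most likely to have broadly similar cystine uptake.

Start from what produces each signal. Within the linear range of detection, the normalised band B is proportional to all the SLC7A11 in a given amount of cell protein. Uptake U, expressed per unit of cell protein, depends only on the fraction f that is working at the surface. With k covering transport rate and blot scaling, we can write:

U = k × f × B.

For a candidate c and reference r, it follows that:

Uc/Ur = (kc/kr) × (fc/fr) × (Bc/Br).

Matching bands therefore matches uptake when the product of k and f is similar in both lines.

That condition tends to fail when SLC7A11 is added to a low-expressing line. The added protein probably competes with other transporters for SLC3A2, which it needs to reach the membrane, and this would lower f. The evidence comes from a few tagged lines, but such cells should be chosen by measured uptake and can be expected to need a stronger band.

Here the candidates are unmodified stocks. Each makes SLC7A11 from its own gene, so there is no added protein to account for. Among such cancer lines, abundance broadly follows uptake, and the expression reduces to:

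Uc/Ur ≈ Bc/Br.

The usual procedure follows directly.

1. Confirm that neither the bands nor the total protein stain are saturated, since the derivation assumes proportional signals.
2. Subtract local background from each SLC7A11 band.
3. Divide by that lane's total protein signal to obtain B.
4. Divide each candidate's B by that of the original line.
5. Choose the candidate whose ratio is nearest to one, confirming it with an independent lysate.

The candidate with the similar band is the right choice, and there is no reason to favour either stronger one. Natural lines still vary somewhat in k and f, so the match is approximate, which is all the group asked for.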